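Why might a reaction work on a clean control and fail on a specimen?

In parasite testing, substances from cat faeces can follow DNA through extraction and slow the PCR. A light infection then goes unnoticed. Control DNA exposes the problem only when it is added to the extract itself.

In rapid Nanopore sequencing, one extraction kit's buffer reportedly hampers library preparation, possibly through its azide. Pipetting extra extract to reach the recommended DNA mass can thus backfire. Both samples deliver an obstacle along with the target.

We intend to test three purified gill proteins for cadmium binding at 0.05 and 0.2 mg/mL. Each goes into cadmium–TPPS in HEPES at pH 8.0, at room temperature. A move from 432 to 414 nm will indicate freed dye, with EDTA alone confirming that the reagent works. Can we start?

This control also escapes whatever the sample does to detection.

- **Affected step:** Amplification or library preparation corresponds to reading free TPPS.
- **Obstacle:** Inhibitors correspond to protein, which binds that dye and red-shifts it.
- **Error:** Binders look inactive, and the higher load probably masks more.

Washing cannot help when the obstacle is the molecule under study. Amend the recipe to include 0.1% SDS, which suppresses dye–protein binding so that release can show at 414 nm. Add it after the cadmium complex forms. Then spike EDTA into each protein mixture at 0.2 mg/mL, and require a 414 nm peak before interpreting the tests.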